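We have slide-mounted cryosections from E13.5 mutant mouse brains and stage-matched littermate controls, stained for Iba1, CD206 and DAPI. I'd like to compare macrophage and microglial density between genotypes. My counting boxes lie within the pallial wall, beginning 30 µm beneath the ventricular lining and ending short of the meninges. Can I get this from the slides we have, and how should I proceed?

Yes, use those slides. Cryosections mislead when you count macrophages perched on the ventricular surface, because those cells detach during processing. That job calls for thick slices re-embedded in agarose before staining. Your boxes are entirely inside the wall, where surrounding tissue holds the cells in place, so the extra preparation is unnecessary. Sample regularly spaced sections at matching anatomical levels, count blind to genotype using a consistent rule for nuclei, and divide by the tissue volume sampled. Then compare genotypes using one value per embryo, allowing for litter.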